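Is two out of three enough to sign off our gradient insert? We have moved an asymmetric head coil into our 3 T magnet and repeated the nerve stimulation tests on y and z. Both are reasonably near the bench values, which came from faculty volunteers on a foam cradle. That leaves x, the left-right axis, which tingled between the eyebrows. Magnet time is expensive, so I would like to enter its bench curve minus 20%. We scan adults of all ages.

Signing off now could put your x limit above the level that most young participants feel. The face-stimulating axis responds much more to position than the others, on the order of 20 mT/m per centimeter footward, and its threshold also rises most with age. Faculty lying slightly too far out could therefore inflate x while leaving y and z fairly close.

Book x sessions for 20–30 adults, with young people well represented. Seat each head as deeply as you ever will in the actual RF coil, and measure glabella-to-isocenter distance on images. Step up to first sensation at several rise times, noting where it occurs. Repeat at 2 and 4 cm outward, because my figure is known from just one coil.

Run a logistic regression of felt versus not felt on amplitude, rise time, age, and offset, letting the last two interact with rise time. Include people who never felt anything. Put your limit under the 50% curve for your youngest participants at full insertion.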